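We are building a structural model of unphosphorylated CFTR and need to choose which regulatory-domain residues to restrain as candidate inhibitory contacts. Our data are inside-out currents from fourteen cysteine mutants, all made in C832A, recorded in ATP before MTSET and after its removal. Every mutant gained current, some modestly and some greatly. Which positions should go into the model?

Restrain only positions whose fold increase significantly exceeds that of identically treated C832A. If background and site effects multiply, leak-subtracted currents give

F = I(after)/I(before) ≈ B × S.

Here B is the parent's response, so the site contributes S ≈ F/B. MTSET alone makes B roughly three, even after washout. A tripling therefore gives S ≈ 1 and justifies no restraint, whereas fifteenfold leaves about five. Avoid confirming with MTSES, whose strong, irreversible inhibition of C832A makes B an unreliable divisor. Laboratories disagree about these background effects, so measure B yourself.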